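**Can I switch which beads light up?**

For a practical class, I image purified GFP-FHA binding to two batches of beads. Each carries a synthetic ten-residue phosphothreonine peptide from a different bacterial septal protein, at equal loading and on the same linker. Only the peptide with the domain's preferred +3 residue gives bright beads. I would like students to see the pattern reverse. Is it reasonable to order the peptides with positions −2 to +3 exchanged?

**Best answer**

Yes, order them. Motif exchanges become unreliable with whole proteins in cells, where a distant surface may help hold the domain or one substrate may supply most of the accessible phosphothreonine. Your beads carry only short synthetic peptides in equal amounts, so there is no distant surface and no unequal supply. Local sequence is what distinguishes the batches, and you are moving its main recognition positions. Expect the fluorescence to follow the preferred motif. Image the original and exchanged pairs at the same sensor concentration and exposure, and compare their brightness.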